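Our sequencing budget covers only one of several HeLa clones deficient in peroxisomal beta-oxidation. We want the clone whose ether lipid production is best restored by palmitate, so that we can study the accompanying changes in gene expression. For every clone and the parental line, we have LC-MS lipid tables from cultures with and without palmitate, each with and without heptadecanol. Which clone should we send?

Each ether lipid peak arises from background plus newly incorporated heptadecanol, scaled by sample size and instrument response. Remove the scaling with A = (marker area / class standard area) × standard amount / mg protein. Remove the background with S = A(labeled) − A(unlabeled), in arbitrary units.

The label reaches both phosphatidylethanolamine (PE) and phosphatidylcholine (PC), but in these mutants palmitate restores only ether PE. A pooled fold change thus becomes (restored PE + unchanged PC) / (initial PE + unchanged PC), which penalizes clones carrying proportionally more PC signal. Palmitate also markedly reduces parental ether PC labeling, so pooling lowers the benchmark. You could sequence the wrong clone.

It follows that the choice should rest on S for PE(O-39:7), normalized to PE(14:0/14:0). Send the clone whose own value clearly rises and best approaches the parental levels, both untreated and supplemented. Tabulate PC(O-37:4), normalized to PC(14:0/14:0), as secondary information.

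Before committing, verify that the markers are abundant and increase with labeling time, and that other ether PEs concur. This pattern has limited support, so examine both classes in each clone.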